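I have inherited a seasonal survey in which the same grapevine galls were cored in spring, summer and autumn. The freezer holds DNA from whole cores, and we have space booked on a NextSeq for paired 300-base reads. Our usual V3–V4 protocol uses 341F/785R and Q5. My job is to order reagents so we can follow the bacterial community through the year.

Chloroplasts and mitochondria carry small-subunit genes of bacterial ancestry, so our usual primers would spend most of this run on grapevine. I can hinder chloroplast copying without a blocker by aligning those genes and ending the reverse primer on a conserved bacterial base that chloroplast lacks.

The catch is our Q5. I should expect its proofreading activity to clip off that mismatched base and carry on copying chloroplast. My first order will therefore specify a phosphorothioate bond joining the final two bases. Non-proofreading Taq would be my other option. Evidence on editing is mixed and largely from other templates, but I won't gamble on an unexplained exception.

I'll check database coverage with no mismatches allowed in the last five bases, since I stand to lose Cyanobacteria and parts of some other phyla. Then I'll sequence a core from each season with both primer versions, counting bacteria and each organelle separately. If chloroplast almost vanishes, I can pencil in 30–90% bacteria, with mitochondria supplying most other reads. Otherwise, I'll revisit the alignment, bond and enzyme.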